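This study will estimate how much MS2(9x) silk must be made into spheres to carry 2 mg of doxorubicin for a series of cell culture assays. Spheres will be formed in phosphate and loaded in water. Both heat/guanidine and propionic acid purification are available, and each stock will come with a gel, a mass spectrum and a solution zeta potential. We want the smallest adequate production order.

Solution zeta potentials come from dissolved protein moving in an electric field, before any sphere exists. They can rank these routes backward. Acid-purified silk is less negative in solution, but its spheres are about twice as negative and hold about 1.7 times as much doxorubicin. That would cut the required sphere mass by roughly 40%. Because the gain is known for a single batch, the order will rest on our own uptake values.

We will screen the acid stock with a nucleic acid dye, since carryover would also bind drug. For contaminated stock, we will try nuclease and remove the fragments before measuring uptake.

Pilot spheres from each route will be assembled from 10 mg/ml silk and dialyzed against water. We will incubate 1 mg overnight in 1 ml of 25 µg/ml doxorubicin and calculate loading in µg/mg as (initial concentration − supernatant concentration) × volume / sphere mass.

The required sphere mass in milligrams is 2,000 divided by that loading. Dividing again by the fraction of silk recovered as spheres gives the order. We will order acid-purified silk unless these measurements favor the other route.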